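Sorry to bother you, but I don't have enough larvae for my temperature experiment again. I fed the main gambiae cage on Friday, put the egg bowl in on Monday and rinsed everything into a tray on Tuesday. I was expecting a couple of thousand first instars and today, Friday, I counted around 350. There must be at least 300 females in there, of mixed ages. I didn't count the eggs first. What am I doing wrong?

Your timing was fine, and my best bet is that fewer females laid than you expected. At roughly 50 larvae each, 2,000 needs about 40 layers, and a mixed-age cage can fall short because some are old, unmated or unfed, and first-timers often need two meals.

The next suspect is the rinse, since eggs stranded on the tray walls dry out. Look for a dark line above the water, and next time line the edge with wet filter paper and avoid moving the tray. Hatchlings also die if overfeeding clouds the water, so start with a tiny pinch of food.

If you still have the tray, examine some eggs under a microscope today. Few shells suggest poor laying, many closed eggs mean poor hatching, and far more open shells than larvae mean early deaths.

For the rerun, take about 150 females aged five to seven days that have been kept with males. Remove sugar for six hours, feed them in the dark, check that most engorge, and repeat two or three days later. Offer the bowl three days after that, then photograph and count the eggs, aiming for 3,000.

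If you're still short, run the experiment in blocks, splitting each batch of new hatchlings across all temperatures. And it's no bother, as this catches lots of people.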